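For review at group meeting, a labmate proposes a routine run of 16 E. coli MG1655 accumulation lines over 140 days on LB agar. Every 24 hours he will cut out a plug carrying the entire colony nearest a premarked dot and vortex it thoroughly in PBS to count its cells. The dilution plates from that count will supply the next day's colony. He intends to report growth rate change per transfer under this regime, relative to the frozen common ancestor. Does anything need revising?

The design is sound for that purpose. The concern with long runs on agar arises when a loop or toothpick repeatedly takes cells from one part of a colony. In this strain on LB, center-picked lines become slower-growing and more tolerant of heat and ethanol than edge-picked lines, even though every colony begins as a single cell.

Here, the next colony comes from the counting plates, and those are spread from a suspension of the entire previous colony. Cells from every region thus enter the draw in proportion to their numbers. Whether regions differ through selection or through the mutations that arise in them, his transfers have no picking position that could favor one. The dot already makes colony choice random, and the daily schedule fixes colony age.

The frozen ancestor is the appropriate reference for the change he wants to report. He should run the 140 transfers as proposed, assay the lines alongside that ancestor, and divide the mean growth rate difference by 140.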